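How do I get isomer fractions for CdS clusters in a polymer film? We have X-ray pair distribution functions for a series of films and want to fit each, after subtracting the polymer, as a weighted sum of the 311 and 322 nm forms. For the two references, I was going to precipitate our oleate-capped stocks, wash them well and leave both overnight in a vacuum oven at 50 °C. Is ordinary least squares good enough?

Make the reference clusters afresh, using phenylacetic acid in place of oleic acid in the cadmium precursor. Oleate stocks can look perfect yet yield some ordinary quantum dots on washing. Least squares would treat the dot signal as part of a pure isomer and bias your fractions.

Next, drop the shared oven step. At 50 °C, your 311 nm powder can become the 322 nm form, leaving two similar references. The opposite change can occur at 15 °C. Dry each quickly under vacuum, manage its temperature separately through storage and scanning, and measure soon. Control the films' temperature too.

Not every lab finds the same ligand behavior, so take spectra before and after each wash, once dry, and after X-ray exposure. You want a stationary peak roughly 10 nm wide without added absorption at longer wavelengths.

Then fit consistently normalized data to G(r) = s[xG311(r) + (1 − x)G322(r)] over 5–17 Å, where s is a scale factor and x is the 311 nm fraction. Inspect the residuals, because matching absorption does not prove that different ligands give identical cores.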